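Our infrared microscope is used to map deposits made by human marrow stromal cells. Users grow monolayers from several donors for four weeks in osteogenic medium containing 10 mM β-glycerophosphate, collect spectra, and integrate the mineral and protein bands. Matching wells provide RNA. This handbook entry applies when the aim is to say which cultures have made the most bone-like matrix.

1. **Change the supplement before growing samples.** Omit β-glycerophosphate and add 10 mL of sterile 0.3 M sodium phosphate, pH 7.4, per litre of finished medium. This adds a known 3 mM. Enzymatic release differs among donors, accelerates with differentiation and restarts at each feed, affecting both deposits and transcripts.
2. **Keep induced, phosphate-unsupplemented wells for RNA.** They reveal how much marker expression depends on the added phosphate.
3. **Reserve a sister well for every map.** Nonspecific precipitate can give a convincing infrared spectrum.
4. **Dissolve its mineral.** Rinse with Tris-buffered saline, since phosphate buffers contaminate the assay. Scrape into 1 M HCl, leave for 48 hours at 37 °C, and centrifuge.
5. **Divide moles of calcium by moles of phosphate.** Use o-cresolphthalein complexone and malachite green, respectively. Bone is near 1.63, and a value approaching 1 suggests precipitation. Protein-bound ions contribute, so phase identification requires X-ray diffraction.
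6. **Verify locally.** The infrared evidence is thin and laboratories disagree, so track spent-medium phosphate and compare your ratios with your maps.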